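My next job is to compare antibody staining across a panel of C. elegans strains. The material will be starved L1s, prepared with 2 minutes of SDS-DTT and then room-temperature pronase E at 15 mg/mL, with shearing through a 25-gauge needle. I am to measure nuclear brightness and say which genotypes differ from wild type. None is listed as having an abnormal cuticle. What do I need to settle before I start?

Mostly I need to know how long each strain should sit in pronase. My instinct is to calibrate on wild type, but some strains apparently open in around 7 minutes while others take nearer 30. The evidence is only casual observation, yet I don't want to mistake antibody access for a phenotype.

I'll do a practice run on two separate days, with two pellets per strain, all alike in age and volume and none above 40 µL. Reagents and needle work will stay the same, and a labmate will hide the names.

From about minute 4, I'll look at a 1–2 µL drop every few minutes. Once pieces of worm and dustlike cells begin to multiply, that tube gets 900 µL of L15-FBS for each 100 µL of pronase. I can expect stainable larvae this way, although I can't claim it is better than using a timer. I'll also make sure that a control antibody gets inside every strain and that my cells survive.

Consistent times will earn a single digestion time with occasional checks. Any disagreement, even between duplicates, means I keep watching each tube.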